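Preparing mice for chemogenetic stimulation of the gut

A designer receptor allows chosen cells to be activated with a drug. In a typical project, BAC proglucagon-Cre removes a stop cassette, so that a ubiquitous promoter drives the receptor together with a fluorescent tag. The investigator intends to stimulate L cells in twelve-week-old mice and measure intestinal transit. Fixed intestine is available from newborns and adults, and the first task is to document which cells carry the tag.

Matching epithelial fluorescence to an endocrine marker overstates the specificity of this driver, because it also recombines in hormone-negative mesenchymal cells within the villi. The lamina propria therefore deserves as much attention as the epithelium.

First, choose tissue from the age of the experiment. The labelled mesenchymal cells emerge over the first few weeks of life, so newborn gut is falsely reassuring.

Second, stain for GLP-1, vimentin and α-smooth muscle actin. Both mesenchymal markers are needed, since some cells show one and some the other. S100A4 misses them, and endocrine, neuronal and leukocyte stains such as chromogranin A, HuC/D and CD45 would leave them unidentified.

Third, count epithelium and lamina propria separately, including the proximal duodenum. Look in the cores for spindle-shaped cells and strands resembling lacteals. They occur in patches, so examine many villi.

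Fourth, assign identity from location, shape and hormone content together, resolving overlaps with confocal stacks. Vimentin alone is insufficient, as roughly one in eight upper intestinal L cells also expresses it.

Fifth, for each animal and region, count tagged GLP-1-positive cells. Divide by all GLP-1-positive cells for coverage, and by all tagged cells, stroma included, for specificity. Record the fraction of villi with tagged cores too. The stromal share is poorly known and must be measured locally.

Finally, if cores are tagged, assay cassette excision and receptor expression in separated epithelial and stromal fractions, since whole-tissue PCR mixes them. If both express the receptor, confirm any transit effect with epithelium-restricted targeting before crediting L cells. When the driver is used for a deletion, also repeat the tracing in knockouts, where the population may expand.

These cells can apparently drive a phenotype, but the evidence concerns only loss of a tumour suppressor. Their response to chemogenetic stimulation has to be tested.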